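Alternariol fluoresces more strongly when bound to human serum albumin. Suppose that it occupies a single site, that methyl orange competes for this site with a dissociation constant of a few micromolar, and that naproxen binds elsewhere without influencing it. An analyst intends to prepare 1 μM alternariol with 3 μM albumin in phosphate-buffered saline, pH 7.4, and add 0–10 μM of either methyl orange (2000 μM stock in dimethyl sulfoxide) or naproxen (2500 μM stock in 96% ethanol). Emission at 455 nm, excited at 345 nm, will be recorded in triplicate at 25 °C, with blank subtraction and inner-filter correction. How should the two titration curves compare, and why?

Fluorescence displacement works most simply with colourless competitors that change only the amount of probe bound. Naproxen is nearly transparent at your wavelengths, but methyl orange absorbs strongly near 455 nm and somewhat at 345 nm. At 10 μM, its absorbance at the emission wavelength is roughly 0.25 per centimetre, enough to remove about a quarter to a third of the signal without displacing anything. That is within the range your inner-filter correction can handle, provided you use absorbances measured with albumin present.

The method also assumes that the stock solvent leaves the protein and probe alone. Your highest additions bring in 0.5% dimethyl sulfoxide or about 0.4% ethanol. Mimicking the expected displacement would require a severalfold loss of affinity, whereas these levels are likely to shift the signal by only a few percent. A solvent-only titration would show any such drift, but it should not change the comparison.

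Methyl orange should therefore give a progressive, gradually flattening fall in corrected emission, because it displaces alternariol into buffer, where it fluoresces less. If both dissociation constants are about 3 μM, the bound fraction of alternariol drops from roughly 45% to 20% at 10 μM competitor. Total emission will fall proportionally less, since free alternariol still emits, and displacement will be incomplete. The naproxen curve should stay essentially flat, because occupying an independent site changes neither alternariol's binding nor its brightness.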